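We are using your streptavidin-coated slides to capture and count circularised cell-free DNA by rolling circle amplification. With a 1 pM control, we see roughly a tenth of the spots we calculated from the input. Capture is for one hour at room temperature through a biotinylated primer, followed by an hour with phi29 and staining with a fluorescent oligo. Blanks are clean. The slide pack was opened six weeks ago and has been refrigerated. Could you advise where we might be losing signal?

You are probably losing signal at both amplification and capture. In ordinary phi29 buffer, products spread over these slides as faint, irregular shapes that are easily missed. And in an unstirred hour, only circles within a few hundred micrometres of the surface can reach it.

I would check the following in parallel wells:

1. Include 15% PEG 4000 during amplification, if you don't already. It gives about one bright, round spot per captured circle.
2. Capture for two hours at 37 °C in buffer with 1 M NaCl, expecting about half to bind. If recovery stays low, try a shallow chamber, mixing, or capturing overnight in a sealed, humid box.
3. Reduce free biotinylated primer, which competes for streptavidin if you anneal in solution. Try about 1 nM, or remove the excess before loading.
4. Confirm that the control is fully circular. Treat a concentrated aliquot with exonucleases I and III, quantify what survives by qPCR, and dilute freshly in low-binding tubes with 0.05% Tween 20.
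5. Compare with an unopened pack of slides, since moisture can degrade the coating. Store opened packs with desiccant and let them reach room temperature before opening.
6. If the spots are still dim, use fresh phi29, dNTPs and DTT-containing buffer for two hours at 30 to 37 °C, as small products may fall below your threshold.

Start with the two-hour capture on old and fresh slides, amplifying with and without PEG. For reference, 10 µL at 1 pM contains six million molecules, which you should divide over the whole wetted area. If recovery stays low but is constant across a dilution series, you can quantify against that standard curve.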